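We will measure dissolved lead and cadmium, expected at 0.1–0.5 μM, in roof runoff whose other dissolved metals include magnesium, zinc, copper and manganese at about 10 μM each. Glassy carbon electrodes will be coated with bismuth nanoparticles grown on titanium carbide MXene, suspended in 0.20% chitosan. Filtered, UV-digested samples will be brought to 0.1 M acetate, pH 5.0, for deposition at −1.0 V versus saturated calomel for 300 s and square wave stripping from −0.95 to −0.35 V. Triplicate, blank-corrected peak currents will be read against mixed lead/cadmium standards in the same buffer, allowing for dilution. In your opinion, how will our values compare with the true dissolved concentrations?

The detail that stands out is 10 μM copper, a 20- to 100-fold excess over each analyte that is absent from the standards. Copper is more easily reduced than lead or cadmium, so it will deposit throughout the 300 s at −1.0 V. The scan ends at −0.35 V, before copper strips, so there will be no copper peak to warn you, and it may accumulate between runs.

To matter, copper must deposit in amounts comparable to the analytes, and here it will greatly outnumber them. It covers the bismuth surface and forms mixed deposits with lead and cadmium, which then strip less completely or at shifted potentials. The usual result is smaller, distorted peaks, especially for cadmium. Chitosan binds some copper, but a thin film cannot be relied on to exclude it. UV digestion also frees copper from organic complexes, making more available to deposit.

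The other metals are much less important. Magnesium and manganese do not plate at this potential, and zinc deposits little, if at all.

I therefore expect your values to fall below the true dissolved concentrations, probably substantially, with cadmium worse affected and possibly undetectable at the low end. The size of the bias cannot be calculated from these details. Blank correction cannot restore lost sensitivity, and triplicates will share the error.

Before running the survey, compare a mid-range standard with and without 10 μM copper. Then remove the copper selectively or mask it, for example with ferrocyanide, optimising the dose in real runoff because zinc also consumes it and excess can remove your analytes. Quantify by standard additions once the peaks are well defined and linear, and use fresh or demonstrably clean electrodes between samples. Confirm several samples by ICP-MS. The proposed calibration in clean buffer is not adequate for this runoff.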